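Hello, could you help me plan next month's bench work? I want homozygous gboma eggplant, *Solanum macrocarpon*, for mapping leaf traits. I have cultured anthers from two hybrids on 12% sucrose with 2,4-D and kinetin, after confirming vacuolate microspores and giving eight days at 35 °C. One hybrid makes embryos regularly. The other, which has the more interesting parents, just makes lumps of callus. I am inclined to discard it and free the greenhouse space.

Cultured anthers respond to genotype and induction medium together, so a callus-only result can reflect a poor pairing. Keep that hybrid for one more round. Split its staged anthers between your current recipe and half-strength MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. Use three dishes of 15 for each, counting embryos apart from callus. In common eggplant, this switch can bring direct embryos within a month, though support is limited and gboma needs its own check. Leave the productive hybrid on its present medium.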